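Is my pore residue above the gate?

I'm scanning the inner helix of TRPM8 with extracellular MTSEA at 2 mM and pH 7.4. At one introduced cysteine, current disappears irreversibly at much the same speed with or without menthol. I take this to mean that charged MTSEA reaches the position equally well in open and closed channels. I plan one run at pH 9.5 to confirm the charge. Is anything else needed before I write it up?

Repeat both states at a much lower concentration, starting around 0.1 mM, and keep diluting until the rates respond. At 2 mM, both could be near a ceiling imposed by something other than access, such as a slow motion that presents the cysteine to reagent already bound. Similar rates would then say little about the gate. Trust the open-to-closed ratio once it holds on dilution, and compare it with how much menthol changes open probability.

Your charge test needs both concentrations too. Near saturation, the tenfold loss of cation at pH 9.5 might cost only half the speed, and increased thiolate may add almost nothing.

Use the measured pH to get the protonated share, 1/(1 + 10^(pH − 8.5)). Within each state, plot the time constant against inverse concentration, once for protonated and once for neutral MTSEA, allowing an intercept. The better candidate gives a single upward line with the points in sequence.

Saturation hasn't been established across many sites. If your intercept is essentially zero, the standard bimolecular interpretation stands.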